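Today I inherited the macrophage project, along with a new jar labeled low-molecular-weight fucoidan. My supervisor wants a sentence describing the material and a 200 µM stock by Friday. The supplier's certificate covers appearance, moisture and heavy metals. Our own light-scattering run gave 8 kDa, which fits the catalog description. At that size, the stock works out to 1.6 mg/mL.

My arithmetic assumes that the jar contains fucoidan, and nothing here shows that. The certificate omits fucose and sulfate, and a reasonable size reading can come from a product with neither. If this were all mannitol, at 182 Da, my stock would be nearly 9 mM of the wrong compound.

I will start with an infrared spectrum of the untouched powder, looking for sulfate at 1210–1260 cm⁻¹. General carbohydrate bands will not reassure me, since mannitol has them too.

Next I will ask our core facility to hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours and measure fucose, glucose, mannitol and uronic acids by anion-exchange chromatography. I want amounts per gram of powder, plus an unhydrolyzed run for free sugars. I will also request combustion analysis and estimate sulfates per sugar from 2.25 × (%S/%C).

If everything points to a fucose-rich, sulfated material, I will make the stock. If either component is absent, I will order a replacement. For now, my sentence gives the lot number and says "sold as fucoidan, identity unverified," with no molarity.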